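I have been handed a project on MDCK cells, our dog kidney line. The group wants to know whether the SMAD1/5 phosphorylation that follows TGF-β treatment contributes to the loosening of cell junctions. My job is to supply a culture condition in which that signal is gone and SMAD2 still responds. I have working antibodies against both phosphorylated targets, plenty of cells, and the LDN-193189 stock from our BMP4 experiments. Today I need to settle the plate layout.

The usual choice would be 1 µM LDN-193189 alone, but that dose, which abolishes the BMP4 response, only weakens SMAD1/5 phosphorylation driven by TGF-β. If the junctions still loosened, I might dismiss a pathway I had never shut down.

Why would the ligand matter? With TGF-β, TGFBR1 activates ACVR1. Inhibited ACVR1 may go on recruiting SMAD1/5 and hold it where TGFBR1 can phosphorylate it inefficiently. That is unproven, but this output is more sensitive to TGFBR1 inhibition than SMAD2 is, so a little SB-431542 should remove what remains. The customary 10 µM would cost me both arms.

First I will run a time course, expecting a peak near one hour. I must harvest at the peak, or natural decay could pass for inhibition.

Next I will plate unstimulated wells and TGF-β wells containing vehicle, 1 µM LDN-193189, low SB-431542, both drugs, or 10 µM SB-431542. My low doses will start at 0.125 and 0.25 µM. BMP4 wells with and without LDN-193189 will tell me whether the stock is active.

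I will blot for phospho-SMAD1/5 and phospho-SMAD2, normalize the bands, and calculate each remaining response as (inhibited − unstimulated) / (TGF-β alone − unstimulated).

These concentrations come from a few human and mouse mammary lines, so I cannot assume they suit dog kidney cells. I will titrate to the lowest SB-431542 dose that, alongside LDN-193189, brings phospho-SMAD1/5 to baseline with phospho-SMAD2 nearly intact.

Then I will check transcripts. ID1 and ID3 induction should drop sharply while JUNB induction holds, and if JUNB slips I will use less SB-431542. Only then will I score junctions. I would like to confirm any effect by deleting SMAD1 and SMAD5, since a partial knockdown could hide their contribution.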